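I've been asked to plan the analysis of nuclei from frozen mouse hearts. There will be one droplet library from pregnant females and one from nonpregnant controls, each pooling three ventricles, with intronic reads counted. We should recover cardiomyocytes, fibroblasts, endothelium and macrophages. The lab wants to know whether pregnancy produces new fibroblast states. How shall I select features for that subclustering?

What catches my attention is that each side of the comparison passes through the chemistry once, on its own. Anything peculiar to that passage becomes a consistent difference between the sides. A method that picks features for their variability has no way to know where the variation came from. If I simply take the most variable fibroblast genes, I may select the signature of a library and then describe it as remodelling in pregnancy.

I know that in whole-cell mouse 10x data, Cmss1 and Cdk8 can be raised in one library across cell types, and so need excluding alongside Gm42418 and Malat1. Nothing in their names would have warned me. Misassigned ribosomal RNA is a plausible explanation, but untested. For heart nuclei I have only a suspicion, so I need a check.

A library effect should show up in cardiomyocytes, endothelium and macrophages as well as fibroblasts. Before subsetting, I'll calculate fold changes between libraries in each, and flag genes beyond twofold with a common direction. Pregnancy acts on the whole body, so anything resembling a coordinated hormonal response stays. Unrelated hits, plus those four genes, will come out of the variable features but remain in the count matrix. Finally, I'll compare loadings and clusters with and without them, and pursue the states that persist.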